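A cell in inflamed mouse skin can carry F4/80 and CD68, two standard macrophage markers, while also bearing the neutrophil marker Ly6G. Such cells probably don't come from monocytes, the usual source of incoming macrophages. A panel that omits Ly6G counts them as macrophages anyway.

Worm geneticists face something similar with glt-3, a promoter described as specific to the excretory cell. In embryos it drives expression in other tissues too, so their contribution could be assigned to that one cell. Both labels are less exclusive than their original descriptions suggest, which is why our facility asks users where their markers were validated.

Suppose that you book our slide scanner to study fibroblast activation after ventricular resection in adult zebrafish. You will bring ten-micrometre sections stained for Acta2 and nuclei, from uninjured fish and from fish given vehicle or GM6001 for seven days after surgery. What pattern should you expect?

You too would be naming cells from a label outside its home territory, where other populations may share it. Acta2, borrowed from mammalian hearts, stands where F4/80 and glt-3 do above. Expect more positive interstitial cells under GM6001, but expect almost none to carry a col1a2 fibroblast reporter. Nearly the entire increase could be misassigned. Vehicle hearts mislead for a reason particular to this model: their fibroblasts activate without a detectable acta2 increase.

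Please don't report these counts as activation or as "myofibroblast-like" cells. Bring col1a2 reporter hearts, co-labelled for Acta2, nuclei and endothelial fli1a. Leave out vessel-associated Acta2-positive cells, score about 650 cells per heart, and calculate what fraction of the Acta2-positive cells carry the reporter. Assess activation separately, from fibroblast numbers and their postnb and fn1a/b expression.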